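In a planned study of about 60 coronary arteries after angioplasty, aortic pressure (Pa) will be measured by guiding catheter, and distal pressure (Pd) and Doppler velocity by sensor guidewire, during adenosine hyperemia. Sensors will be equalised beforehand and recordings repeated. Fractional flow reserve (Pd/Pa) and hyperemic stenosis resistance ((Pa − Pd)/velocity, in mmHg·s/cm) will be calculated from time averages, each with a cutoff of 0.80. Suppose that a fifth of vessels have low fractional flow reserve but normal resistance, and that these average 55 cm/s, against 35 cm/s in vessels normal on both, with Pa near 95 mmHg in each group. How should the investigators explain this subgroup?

Low fractional flow reserve at 95 mmHg requires a gradient above 19 mmHg. At 55 cm/s, resistance remains normal up to 44 mmHg, so the combination is coherent.

Could using a ratio in one index and a difference in the other create it? Resistance equals Pa × (1 − FFR)/velocity, so that choice matters when Pa varies. With similar Pa in both groups, it explains essentially nothing, leaving velocity as the distinguishing term.

If the interpretation proved wrong despite equalisation and repeats, the unseen step would be Doppler placement. Sampling in a residual jet or narrow segment could reproducibly exaggerate velocity. However, that would need to inflate readings by nearly 60% selectively in about twelve vessels, which is unlikely with ordinary distal placement and can be checked angiographically.

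The subgroup is best explained by high hyperemic flow through a modest residual narrowing, permitted by low microvascular resistance. Pd/velocity is roughly below 1.4 mmHg·s/cm, against above 2.2 in vessels normal on both indices. An illustrative 24 mmHg gradient gives an FFR of 0.75 and resistance of 0.44, yet the same lesion at 35 cm/s would give an FFR of roughly 0.84 to 0.90. The low FFR alone therefore does not establish inadequate dilatation.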